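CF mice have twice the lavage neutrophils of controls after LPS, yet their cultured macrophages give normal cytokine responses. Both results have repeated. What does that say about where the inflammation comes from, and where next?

My best bet is that the extra recruitment comes from the CF lung environment, particularly the epithelium. However, normal cultured macrophages don't clear the ones in the lung, especially if yours are derived from bone marrow.

Check whether your line is gut-corrected with FABP-hCFTR. Macrophages from those mice express the human transgene, which may mask a cytokine defect. If yours carry it, test DNase-treated macrophage RNA for human CFTR, and repeat the cultures with a transgene-free CF line before ruling out an intrinsic defect.

For the excess neutrophils, I'd consider these explanations, in order:

- The airway may make more chemokine or clear LPS poorly. Look for increased Cxcl1 and Cxcl5 in sorted epithelium, and for retained mucus on sections.
- Resident macrophages may be primed in ways that culture erases. Test freshly lavaged cells after an hour's adherence, using 0.1 to 100 ng/mL LPS, since a saturating dose can hide a sensitivity difference.
- Neutrophils may persist longer. Normal early influx with a late excess would point you to apoptosis and efferocytosis assays, which cover defects that cytokine measurements miss.
- Neutrophils may be more plentiful or responsive. Check blood counts, then chemotaxis if lung chemokines are normal.

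The most useful next experiment is a time course with untreated mice and harvests at about 3, 24 and 72 hours. Start with five or six per genotype per point, using sex-matched littermates on the same diet and laxative. Measure absolute neutrophil counts, CXCL1, CXCL2, CXCL5 and TNF in lavage, plus albumin for leak. At three hours, sort epithelium and macrophages from the same lungs for qPCR.

Higher early CXCL5 with normal TNF favours epithelium, while raised macrophage Tnf and Cxcl2 puts resident cells back in the frame. A difference before LPS suggests existing inflammation or infection, so culture some baseline lavage.

To establish cause, delete Cftr in the implicated compartment, remembering that LysM-Cre affects neutrophils as well as macrophages. Without floxed mice, use reciprocal marrow chimeras with transgene-free donors and same-genotype controls, allow 8 to 12 weeks, and verify alveolar macrophage replacement. An excess that follows the recipient implicates structural cells, one that follows the donor implicates blood-derived cells, and an intermediate result suggests both contribute.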